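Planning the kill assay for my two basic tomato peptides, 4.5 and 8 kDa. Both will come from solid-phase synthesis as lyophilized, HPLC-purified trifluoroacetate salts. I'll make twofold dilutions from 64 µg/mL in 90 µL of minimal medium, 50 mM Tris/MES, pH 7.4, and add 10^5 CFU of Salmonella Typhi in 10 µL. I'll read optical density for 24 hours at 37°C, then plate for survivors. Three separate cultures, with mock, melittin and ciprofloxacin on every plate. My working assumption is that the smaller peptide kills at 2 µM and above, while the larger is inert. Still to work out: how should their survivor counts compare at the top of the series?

Equal masses of these peptides are unequal molar doses. At 64 µg/mL, the smaller is about 14 µM and the larger 8 µM. Adding the inoculum lowers both by 10%, and counterions and water may make up roughly a quarter of the weighed powder, leaving about 10 and 5 µM. The smaller peptide would need a further fivefold loss to drop below its killing threshold, so these corrections do not change the outcome.

Trifluoroacetate also differs between treatments, since the mock lacks it and the peptides may carry different amounts. Even at a quarter of the powder's mass, however, it reaches only about 0.13 mM. Inhibition would be expected to require many millimolar or more, and at pH 7.4 it is fully ionized, with 50 mM buffer preventing acidification. It is not a plausible cause of killing here.

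On the working assumption, the smaller peptide should leave few or no colonies at the top concentration, far below the 10^5 CFU inoculum, with flat optical density. The larger should match the mock, roughly 10^7–10^8 CFU per well if the medium supports good growth. The counts should therefore differ by several orders of magnitude, with blank plates reported as below the detection limit.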